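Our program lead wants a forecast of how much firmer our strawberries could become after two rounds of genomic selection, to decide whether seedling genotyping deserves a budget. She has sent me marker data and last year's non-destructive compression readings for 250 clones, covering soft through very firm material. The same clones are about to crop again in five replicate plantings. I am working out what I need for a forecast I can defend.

Expected gain scales with prediction accuracy, and accuracy depends on the phenotype I train on. If I use only these readings, I could advise against genotyping when the real weakness is the measurement. People scoring skin and flesh separately can capture considerably more genetic signal, perhaps because compression mixes the tissues with berry size and turgor. I should get those scores from this crop before forecasting.

First I will bring the assessors together to agree on technique and on two nine-point scales. Skin gets a thumb rub and runs from very fragile to very strong. Flesh gets a light squeeze and runs from very soft to very firm. We will take three ripe primary or secondary berries per plot and finish them on harvest day. The instrument goes first so that our fingers do not alter its readings. I want both scores, the scorer and the picking date against every berry.

Each trait then gets its own model, score = genotype + date + assessor + error, with only genotype fixed. I will test date, assessor and block by likelihood ratio, remembering that date can soak up block. Adjusted clone means go forward, weighted by replication. Should I need plot values, plot replaces genotype.

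Now comes the choice that drives the forecast. For skin, flesh and compression, I will work out H² = Vg/(Vg + Ve/r), with genotypic variance Vg, residual variance Ve and r replicates. I will also make about 100 random 80:20 splits and correlate predictions with the omitted clones' means. Unless compression holds level on both, I will forecast skin and flesh gains separately and budget for continued scoring. A positive correlation between methods would not change that. If many loci contribute, genomic selection also makes more sense than following single markers.

I must tell her that the evidence for hand scoring is slim, and that it may discriminate less well as our lines become uniformly firm. We should repeat the comparison after the first round.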